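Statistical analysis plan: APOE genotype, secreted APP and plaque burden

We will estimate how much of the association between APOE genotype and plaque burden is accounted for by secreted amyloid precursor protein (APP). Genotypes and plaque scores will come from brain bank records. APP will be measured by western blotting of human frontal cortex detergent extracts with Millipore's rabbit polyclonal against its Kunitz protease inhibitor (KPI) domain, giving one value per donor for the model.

The detail that matters is the use of this KPI antibody on frontal cortex detergent extracts, where it detects an unidentified band near 100 kDa beside the 120 kDa band that aligns with cleaved APP. A summed value would attribute both to APP secretion.

Before modeling, we will check two extracts against antibodies specific to the cleaved forms, sAPPα and sAPPβ. Their upper bands will be the references, because their lower bands lack KPI. The aligned KPI band, normalized for loading, will enter the primary model as pooled KPI-containing APP.

The unmatched band will be recorded separately. Neither band is detectably altered in Alzheimer's frontal cortex, but that does not settle how either relates to genotype. We will therefore refit the model with the bands summed and present both fits if the conclusion changes.

Because full-length APP can also carry KPI, we will not interpret these estimates as effects of secretion. Any model of cleaved APP will use measurements from the sAPPα and sAPPβ antibodies instead.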